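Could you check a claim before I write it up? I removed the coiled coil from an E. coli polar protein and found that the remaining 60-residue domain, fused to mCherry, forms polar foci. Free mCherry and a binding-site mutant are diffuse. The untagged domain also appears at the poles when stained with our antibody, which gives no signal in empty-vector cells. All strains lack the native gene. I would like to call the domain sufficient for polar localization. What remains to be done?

Your untagged domain reaches the poles, and that decides the matter. Sufficiency becomes doubtful when a fragment that has lost its coiled coil is seen only as an mCherry fusion, because weak association between tags might replace the missing pairing. Your stained cells contain no fluorescent protein to provide that help.

Go ahead with the claim, with no further constructs. Report the fraction of cells with polar foci across independent cultures, show the staining beside the fusion and controls, and state that the domain is sufficient for polar localization under your expression conditions.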